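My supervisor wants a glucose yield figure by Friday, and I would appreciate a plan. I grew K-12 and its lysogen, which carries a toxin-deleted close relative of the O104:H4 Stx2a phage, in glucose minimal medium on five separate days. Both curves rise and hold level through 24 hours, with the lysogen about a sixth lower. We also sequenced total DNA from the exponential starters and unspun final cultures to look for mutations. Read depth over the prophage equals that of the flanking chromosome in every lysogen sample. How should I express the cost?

Use the ordinary ratio of plateau ODs. With this phage group, the concern would be a culture that grows well and then lyses, as can happen in LB early in stationary phase without any inducer. That shows up as falling OD and a large excess of phage DNA over chromosomal DNA. Your plateaus hold, and your unspun samples, which would include released phage, remain at one prophage copy per chromosome. Induction does not explain your gap.

Subtract the blank and average the last two hours of each curve. For each day, calculate the cost as 1 − (lysogen OD/parent OD). Report the mean of the five values with a 95% confidence interval, using the mean ± 2.78 times the standard error. Add doubling times from the exponential slopes so that readers can distinguish rate from yield.

You can describe the result as an OD yield about 17% lower on glucose, consistent with a metabolic cost of carriage. Keep the statement specific to this medium. No further experiment is needed for Friday.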